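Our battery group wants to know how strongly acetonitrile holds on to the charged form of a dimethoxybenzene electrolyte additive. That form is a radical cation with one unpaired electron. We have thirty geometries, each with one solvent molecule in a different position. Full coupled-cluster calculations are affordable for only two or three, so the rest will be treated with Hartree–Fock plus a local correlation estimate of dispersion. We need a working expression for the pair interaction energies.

Most people would first build a spin-pure determinant, since the dispersion code requires one, and read the Hartree–Fock energy from it too. Following the energy back to its sources shows why that is unnecessary.

When the partners approach, their charge distributions attract, repel and polarize each other. Hartree–Fock supplies this part, ΔE_ref. Correlation adds dispersion and nondispersive terms, with a further contribution from triple excitations. If the last two roughly cancel, what remains is the HFLD expression:

ΔE_int = ΔE_ref + E_disp.

Only E_disp requires restricted orbitals, and it hardly changes with their origin. Nearly all the dependence on the determinant therefore sits in ΔE_ref, which can be chosen separately. Unrestricted Hartree–Fock (UHF) is the better default. For aromatic radical cations with water it tends to be more accurate by several tenths of a kcal/mol, and elsewhere it is about as good on average. Its troubles in MP2 do not predict its behavior in this sum.

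1. Run UHF on each pair and on both partners in the pair's full basis.
2. Form ΔE_ref = E_UHF(pair) − E_UHF(radical) − E_UHF(solvent).
3. Build quasi-restricted orbitals (QROs) from the UHF solution, compute E_disp with them, and add it. Leave the QRO reference energies out of this sum.
4. Read ⟨S²⟩ for each pair and radical. An excess of more than about 0.2 over 0.75 is a rough warning of strong contamination. In that event, also calculate QRO and restricted open-shell totals, which may be better.
5. Spend your coupled-cluster budget on representative pairs, including any where the references disagree.

That last check matters because the reason for UHF's advantage is unsettled, and its size with acetonitrile is uncertain. If a local energy decomposition of the DLPNO-CCSD(T) result reveals a large nondispersive term, the assumed cancellation has failed, and you should use the full method.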